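How much should I trust two methods that agree? I've been reading about flies, in which RNA interference and CRISPR cutting in body cells can both yield immobile adults, although flies inheriting a complete loss of the gene move normally. Possibly each method causes its own damage, and sickness is a readout that cannot tell the causes apart.

My other reading concerned fluorescent reporters. If one keeps a fragment of the protein it replaces, the validating antibody may recognise the reporter itself, and the two signals overlap however unfaithful its expression. Both stories involve confirmation that was never as independent as it looked.

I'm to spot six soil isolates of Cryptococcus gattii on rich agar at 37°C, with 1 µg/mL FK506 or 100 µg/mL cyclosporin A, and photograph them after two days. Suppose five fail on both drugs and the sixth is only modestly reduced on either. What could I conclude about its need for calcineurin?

I'd be counting two observations that might have a single explanation unrelated to my question, and so feeling surer than I should. My drugs stand where the two fly methods, or the two signals, stand. One binds FKBP12 and the other cyclophilin A, but each must build up inside this particular isolate. Unlike the fly artifacts, a shortfall would make the target look unimportant. The five relatives cannot tell me what happens inside the sixth.

I could conclude that it tolerates both drugs, and that their effect is probably a lower bound on its dependence. I'd expect deletion to be more damaging. To find out, I'll make two independent catalytic-subunit mutants and spot fivefold dilutions at 24°C and 37°C for 48 hours. Untreated mutants growing worse than the treated parent would point to incomplete inhibition. Even if they grow appreciably on agar, that advantage may be absent in liquid, so my claim will wait for triplicate shaken curves lasting up to 96 hours.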